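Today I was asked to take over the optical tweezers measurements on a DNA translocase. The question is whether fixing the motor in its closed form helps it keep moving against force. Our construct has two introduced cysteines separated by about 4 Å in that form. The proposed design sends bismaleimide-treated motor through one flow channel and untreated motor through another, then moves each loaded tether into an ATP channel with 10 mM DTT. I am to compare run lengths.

I should expect untreated motors to run like locked ones. Their cysteines are close enough to form a disulfide, which 10 mM DTT may leave intact. Watching molecules individually will not tell me which bond holds them shut, so similar run lengths could conceal a large effect.

First, I will set up acquisition for long runs in both samples, recording from the moment ATP arrives.

Second, I will remake the chemically locked reference. Maleimides cannot react with oxidized cysteines, so I will reduce the protein thoroughly, remove the reductant and crosslink at once.

Third comes the step that matters most. I will measure untreated mutant, reference and wild type at the same force in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The bismaleimide bridge withstands DTT. If long runs disappear only from the untreated sample, a disulfide is the likely cause. If every motor suffers, I am probably seeing general inhibition.

Fourth, I will select the lowest concentration and briefest incubation at which untreated activity, relative to the reference, reaches a low plateau. My first guess, still untested, is 100 mM at pH 8 for 30–60 minutes at room temperature.

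Fifth, that concentration goes into every channel for both samples. Moving a reduced motor into the original ATP buffer could let it lock again. If the tethers cannot tolerate so much DTT, I will use a single-cysteine variant in the same background. I could also cap the reduced cysteines, using that variant to check whether capping itself hurts the motor.

Sixth, I will acid-quench protein held under the final conditions, alkylate it while denatured, and look for the disulfide by mass spectrometry.

Opening may require more than about 50 mM DTT. However, that estimate comes from one helicase in a different assay, and the disulfide was largely inferred, so my own titration has to set the buffer.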